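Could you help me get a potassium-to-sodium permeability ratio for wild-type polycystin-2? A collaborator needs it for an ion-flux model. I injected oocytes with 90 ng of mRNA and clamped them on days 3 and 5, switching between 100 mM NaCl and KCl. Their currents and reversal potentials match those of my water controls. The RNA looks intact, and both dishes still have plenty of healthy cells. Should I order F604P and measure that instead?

Keep those dishes and record again on day 7. Your dose can give measurable wild-type current by then despite showing none through day 5. F604P is a risky substitute, since even its response to polycystin-1 can run opposite to wild type's.

This schedule has support from just one laboratory, so confirm current above same-age controls and, in your next batch, suppression by 1:1 dominant-negative D643K. Then find background-subtracted reversal potentials without added calcium and calculate P_K/P_Na = exp[F(E_K − E_Na)/RT]. Tell your collaborator that native channels may behave differently.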